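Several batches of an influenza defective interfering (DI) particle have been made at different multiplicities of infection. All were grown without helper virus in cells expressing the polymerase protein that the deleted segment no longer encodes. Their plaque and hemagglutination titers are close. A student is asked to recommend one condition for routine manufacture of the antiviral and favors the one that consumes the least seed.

A quick recommendation would mistake equal titers for equal potency and might select a batch with more than tenfold poorer suppression.

**Question 1. Why can the titers agree when the batches differ?**

The cells provide the missing protein, so particles should grow, plaque and agglutinate whether or not they carry the DI segment. When seed is scarce, early infections mostly involve lone particles, and those lacking the segment pass that lack to their progeny. More seed brings co-infection, which restores it. The likely result of extreme dilution is therefore many countable particles that do not compete with wild-type virus.

**Question 2. What should the student measure?**

The student should cover production multiplicities from 0.1 to 0.0001 in tenfold steps, harvesting at each culture's plaque maximum before activity fades. Released particles go into RT-qPCR for the DI segment, using a junction-spanning primer, and for two essential segments such as 5 and 8. The index is DI copies divided by mean reference copies. A falling index with matching references suggests loss. Measurements need repeating, as qPCR and plaque results can differ by 40–50%. RT-PCR of every segment reveals new deletions but cannot confirm that each particle is complete.

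Most importantly, the student should measure interference in non-complementing cells, including a light challenge such as 0.01, since a challenge of 10 can erase the contrast. The readout is plaques on non-complementing cells, because defective progeny also hemagglutinate.

**Question 3. How is the condition chosen, and how far does the answer extend?**

Interference decides, with DI RNA and plaque titer jointly supporting it. RNA can be abundant at 0.1 despite lower potency. A multiplicity of 0.01 is a reasonable first try, though it is not demonstrably better than 0.001. The evidence is slim and the mechanism inferred, so the checks must be rerun for each seed or scale. The argument does not carry over to helper-dependent production or a segment that remains essential, and MDCK assays with trypsin reveal little about interferon-mediated protection.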